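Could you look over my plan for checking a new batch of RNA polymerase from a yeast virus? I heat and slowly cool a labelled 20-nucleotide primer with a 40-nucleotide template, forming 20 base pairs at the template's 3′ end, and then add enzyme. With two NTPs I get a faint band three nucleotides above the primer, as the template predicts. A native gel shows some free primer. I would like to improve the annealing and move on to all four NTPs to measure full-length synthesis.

Your plan is sound. Extra pairing becomes a hazard when a primer meets only a few bases of a template end that the polymerase holds rigidly. A primer reaching past the base in the incoming nucleotide site can then work in a partial mix and fail when the NTP matching that base arrives. Your primer forms 20 base pairs before it ever meets the enzyme, which binds a ready-made duplex. There is no reason to shorten the overlap.

Anneal the primer with a small excess of template, starting at 1.2-fold, in buffer with monovalent salt and no magnesium. Cool slowly, and confirm on a native gel that nearly all the label has moved into the duplex. Then run a time course with all four NTPs, alongside no-enzyme and no-NTP controls. Quench with EDTA and formamide, and look for the 40-nucleotide product on a denaturing gel.

Divide the full-length signal by the total signal in each lane, and compare batches over the early, linear interval. If extension stays weak, titrate enzyme and magnesium as usual.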